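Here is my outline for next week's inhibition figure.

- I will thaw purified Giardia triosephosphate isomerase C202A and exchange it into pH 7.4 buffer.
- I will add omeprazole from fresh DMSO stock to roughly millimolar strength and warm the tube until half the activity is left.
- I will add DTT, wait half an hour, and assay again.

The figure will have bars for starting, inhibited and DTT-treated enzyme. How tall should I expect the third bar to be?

Stopping an inactivation and undoing it are separate events, and for unacidified omeprazole on this enzyme DTT achieves only the first. Expect your third bar to match the second, at about half the starting height. The lost free thiols will not return either. The gastric disulfide mechanism would predict a rebound, but this adduct is probably a different kind of bond.

As drafted, the figure could suggest that DTT does nothing, or that cysteines are uninvolved. Please add a tube without DTT, which will show the continuing decline, and a drug-free tube that gets the same handling. Use 5 mM DTT, and add it to aliquots near 75% and 20% activity as well as at 50%. Reserve the word "reversal" for a reading that goes up.

Add a thiol panel too. Collect treated and drug-free protein before and after 15 minutes with DTT, pellet any precipitate, desalt, and assay with 1 mM Ellman's reagent in 5% SDS. With those additions, go ahead, and label the enzyme as still modified if neither measure recovers.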